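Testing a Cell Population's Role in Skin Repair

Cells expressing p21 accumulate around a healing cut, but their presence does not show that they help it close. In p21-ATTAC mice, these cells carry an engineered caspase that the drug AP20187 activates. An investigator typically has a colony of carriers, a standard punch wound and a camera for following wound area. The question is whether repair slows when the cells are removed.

The usual first design takes any PCR-positive mouse and treats it several days after injury, once senescence has had time to develop. Both choices favor a false negative.

A single 2 mg/kg dose can delay closure in homozygotes while leaving heterozygotes apparently unaffected, probably because one copy supplies too little caspase. Therefore, type breeders with an assay that distinguishes the inserted from the empty locus, and breed homozygotes for both drug and vehicle groups. Add drug-treated wild types to reveal effects of the drug itself.

Inject shortly before wounding. Skin translates stored p21 mRNA within about 1.5–3 hours, and by day 3 the positive cells, though plentiful, seem to matter much less. Compare wound area, divided by day 0 area, over days 1–3. At about 24 hours, stain for p21 protein and count dermis and epidermis separately, since surviving keratinocytes can conceal dermal losses.

This guidance rests on limited evidence from one line, and laboratories disagree. Verify depletion in your own animals before interpreting overlapping curves.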